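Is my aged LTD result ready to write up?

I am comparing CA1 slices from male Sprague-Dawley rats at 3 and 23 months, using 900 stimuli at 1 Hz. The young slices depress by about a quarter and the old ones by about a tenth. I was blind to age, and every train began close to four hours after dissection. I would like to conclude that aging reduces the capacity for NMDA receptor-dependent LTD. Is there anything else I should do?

Most people would add animals on the same schedule, but that would only measure the four-hour gap more precisely. Slices acquire their full LTD over hours, and old ones get there later, so your matched groups may be at different stages. Repeat with trains at 5–7 hours, equally distributed for both ages. Since support for those hours is limited to one lab, plot LTD against time from dissection and check that both groups have stopped rising. A gap remaining then supports reduced capacity. Show both windows, because which one reflects the intact brain is unsettled.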